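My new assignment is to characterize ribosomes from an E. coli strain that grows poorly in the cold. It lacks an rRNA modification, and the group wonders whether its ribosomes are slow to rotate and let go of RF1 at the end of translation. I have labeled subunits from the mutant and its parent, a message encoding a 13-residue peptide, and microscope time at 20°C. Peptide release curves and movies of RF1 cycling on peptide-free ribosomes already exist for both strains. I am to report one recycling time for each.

Above all, I must time the first RF1 binding on ribosomes that still hold their peptidyl-tRNA. Only that encounter includes the slow activation step that seems to precede rotation after real termination. For ordinary ribosomes at 20°C, I should allow about 15 s with this peptide and about 30 s with a very short one, even at saturating RF3. The existing movies show ribosomes that are already activated. Adding half a second of peptide release to those dwells could leave me short by up to tenfold and hide a real difference between the strains.

Temperature comes next. Activation speeds up nearly fortyfold by 30°C, where it takes less than a second, so a warming stage could create or erase a phenotype. I will alternate strains and log the sample temperature.

I will collect six-minute movies at ten frames a second, aiming for dye lifetimes around 300 s. A dye lasting only as long as the mean wait would cost me half the events and halve the apparent mean. Leaving out ribosome recycling factor will give me later bindings to analyze as their own group.

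For each strain, I will run an RF3 series that includes zero and fit the mean wait as τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3]). In this expression ka describes activation, K is the dissociation constant of RF3, and k0 and k3 describe rotation without and with it. Later bindings lose the first term. To separate ka from k3, I will time rotation from the productive arrival of labeled RF3, disregarding its earlier visits.

The recycling time I report will be the plateau plus RF1 departure, which should take about a second after both first and later rotations. I will confirm that release is fast, then compare with active RF1 divided by the initial bulk release rate, using excess complexes and saturating RF3.

Nobody knows what activation physically is, so I cannot predict the mutant's value. It needs its own full measurement.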